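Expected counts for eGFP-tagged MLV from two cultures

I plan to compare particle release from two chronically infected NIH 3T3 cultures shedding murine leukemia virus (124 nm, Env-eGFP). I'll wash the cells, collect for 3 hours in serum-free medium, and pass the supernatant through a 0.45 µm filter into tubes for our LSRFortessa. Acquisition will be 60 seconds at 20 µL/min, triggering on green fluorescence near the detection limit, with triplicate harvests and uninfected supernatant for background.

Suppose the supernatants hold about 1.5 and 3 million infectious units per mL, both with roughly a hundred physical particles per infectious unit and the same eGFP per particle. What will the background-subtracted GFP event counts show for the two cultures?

Let's follow the particles. We start with 150 and 300 million per mL. Filtration should lose only a modest, similar fraction of each, and dim virions missed by the trigger should also scale equally, so neither alone would spoil the twofold ratio.

Next, 20 µL carries 3 and 6 million particles through the laser in a minute, or 50,000 and 100,000 per second. With a pulse and processing window of roughly 5 to 10 microseconds, we average 0.25 to 0.5 particles per window in one sample and 0.5 to 1 in the other. We would need a few hundredths to ignore overlap. These rates also exceed what the Fortessa can reliably process. Pulses merge or are aborted, while overlapping dim particles can trigger together and disturb the baseline. Subtracting uninfected supernatant repairs none of this.

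We should therefore expect counts well below 3 and 6 million, with the richer culture showing much less than double, possibly similar or even fewer events if aborts dominate. We should run serial dilutions in filtered PBS around 1:100 to 1:1,000, using the range where counts fall proportionally and fluorescence per event stays constant. At 1:100 we would expect at most about 30,000 and 60,000 events, restoring the twofold difference.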